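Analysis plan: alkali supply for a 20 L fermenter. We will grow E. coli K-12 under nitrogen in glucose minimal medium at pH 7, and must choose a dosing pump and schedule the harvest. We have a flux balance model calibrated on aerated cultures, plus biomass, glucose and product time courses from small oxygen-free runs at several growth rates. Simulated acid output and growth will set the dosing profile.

These time courses arise as cells make ATP by fermentation, so acid output per gram of biomass reflects energy demand. Aerobically fitted maintenance, about 70 mmol ATP/gDW/h in fast growth, probably includes overestimated respiratory ATP. Anaerobic maintenance is about 20 and nearly independent of growth rate. Keeping the aerobic value would exaggerate acid per gram and schedule the harvest too late.

We will therefore refit first. With oxygen uptake closed and growth and succinate secretion fixed at measured values, we will find the maintenance flux J at which minimum glucose uptake matches each run. We will fit J = NGAM + GAM × μ against growth rate μ, allowing a slope near zero. NGAM will replace the maintenance reaction's lower bound. GAM will replace the biomass reaction's ATP hydrolysis term, including water, ADP, phosphate and protons, while preserving building-block ATP.

Because results are mixed across laboratories, we will check the model against acetate, ethanol and formate rates withheld from fitting. Only then will we convert acid output into alkali demand.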